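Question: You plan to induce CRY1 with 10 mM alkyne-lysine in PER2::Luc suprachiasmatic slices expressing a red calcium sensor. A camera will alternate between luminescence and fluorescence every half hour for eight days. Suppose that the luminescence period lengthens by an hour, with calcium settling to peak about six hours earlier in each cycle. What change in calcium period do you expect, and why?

Model answer: Predicting one reporter from another is risky if a label alters molecular contacts in only one of the systems compared. Tagged ubiquitin, for example, can make a good enzyme substrate look poor beside a reaction using the untagged form. Similarly, pCry1-Luc slices respond to lower CRY1 induction than PER2::Luc slices, and lengthen up to twice as much at higher doses, possibly because their PER2 is unfused.

Such a discrepancy requires two different clocks. Here both signals come from the same slices, so whatever the fusion does affects both. They also keep a steady separation, and a fixed offset changes phase without changing period. The estimate transfers directly, and the calcium period should lengthen by one hour.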